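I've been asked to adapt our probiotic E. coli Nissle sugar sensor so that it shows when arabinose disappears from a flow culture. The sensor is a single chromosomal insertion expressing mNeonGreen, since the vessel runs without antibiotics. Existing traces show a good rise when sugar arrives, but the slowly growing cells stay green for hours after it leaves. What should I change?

I need a degradation tag, and I'll begin with ASV. The intermediate AAV is tempting, but its plasmid performance won't predict a single insertion, where it can wipe out even strong expression. mNeonGreen is so tag-sensitive that supposedly slow ASV should already give a half-life around an hour.

Results vary among labs, and Nissle may differ. I'll check brightness against nonfluorescent cells and our untagged sensor, then block translation and time the halving of the tagged-to-untagged signal, corrected for background and density. If only the tagged sensor is dark, I'll raise expression.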